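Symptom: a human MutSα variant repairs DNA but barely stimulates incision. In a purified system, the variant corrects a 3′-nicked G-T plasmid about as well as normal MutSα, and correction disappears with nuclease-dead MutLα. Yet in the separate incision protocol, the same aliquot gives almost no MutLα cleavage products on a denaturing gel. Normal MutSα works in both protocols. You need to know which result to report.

Most people first purify the variant again, but a fresh batch will repeat the disagreement if the protocols differ in salt. Around 100 mM KCl, a poor endonuclease activator can support full repair that still needs the endonuclease, so your nuclease-dead control cannot settle this.

Work out the real KCl in each protocol. Multiply every addition's volume by its KCl concentration, add the products, and divide by the reaction volume. Protein stocks can supply tens of millimolar.

Then raise the salt in the assay the variant passes and lower it in the one it fails, so that both run at 100 and 140 mM beside normal MutSα. Reduce the upper level if the normal protein suffers. Over three or more experiments, divide background-corrected variant activity by background-corrected normal activity.

If repair drops at higher salt and incision returns at lower salt, report a salt-sensitive activation defect, stating the concentrations. These levels come from limited yeast evidence, so verify both reversals. If disagreement persists, shorten the repair incubation, which can understate partial defects, and then examine the preparation.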